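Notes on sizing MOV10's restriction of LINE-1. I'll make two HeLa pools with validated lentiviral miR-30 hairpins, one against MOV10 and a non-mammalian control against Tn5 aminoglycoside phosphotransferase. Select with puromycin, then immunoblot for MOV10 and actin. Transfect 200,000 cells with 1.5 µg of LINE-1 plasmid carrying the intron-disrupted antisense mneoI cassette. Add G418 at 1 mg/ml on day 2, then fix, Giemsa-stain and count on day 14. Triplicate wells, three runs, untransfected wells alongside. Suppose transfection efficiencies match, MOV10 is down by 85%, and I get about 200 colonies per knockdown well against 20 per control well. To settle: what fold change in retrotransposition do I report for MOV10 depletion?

Let's trace what a cell needs to become a colony. The LINE-1 transcript is spliced, reverse transcribed and integrated, and the restored neo gene must then make enough enzyme to survive G418. That enzyme is the Tn5 aminoglycoside phosphotransferase, exactly what our control hairpin targets. It has no target in ordinary HeLa cells, but we supply one with mneoI.

So a control cell can complete retrotransposition and still die because its neo mRNA is silenced. Could that matter on a tenfold scale? We have a validated, stably expressed hairpin acting on transcripts from perhaps a single insertion, through twelve days at 1 mg/ml G418. Losing most of the control colonies is quite plausible. Matched transfection, the MOV10 blot and dead untransfected wells would all look just the same.

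MOV10 does restrict LINE-1, so we expect some real increase. But suppose, for illustration, that a neutral control gave 100 colonies. We would have a twofold MOV10 effect multiplied by a fivefold loss of control survival, and our counts cannot distinguish that from other splits.

We therefore have no fold change to report, and 200/20 most likely overstates the effect. Let's remake the control pool with a hairpin matching nothing in the cells or plasmids, then repeat, ideally with a hairpin-resistant MOV10 rescue. Alongside, we transfect each pool with an intact neo plasmid to check that they form G418-resistant colonies comparably. We report the ratio against the new control, since silencing may affect plasmid integrants and single insertions too differently to correct the old counts.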